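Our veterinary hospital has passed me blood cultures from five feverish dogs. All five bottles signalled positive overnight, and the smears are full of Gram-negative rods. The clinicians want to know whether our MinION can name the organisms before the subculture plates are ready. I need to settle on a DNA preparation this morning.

Stripping out canine cells is tempting, but after growth the DNA should be mostly bacterial. At 60–65% bacterial, perfect depletion buys only about 1.6-fold more data, and it can leave impurities that ruin a flow cell. I will extract untreated broth with the BiOstic inhibitor-removal kit, clean any extract with A260/230 under 2.2 using 1.8× AMPure XP beads, and pool only those that then pass. Dog reads can go during analysis. My expectations come from human cultures, so I will check the canine share of bases in this first run.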